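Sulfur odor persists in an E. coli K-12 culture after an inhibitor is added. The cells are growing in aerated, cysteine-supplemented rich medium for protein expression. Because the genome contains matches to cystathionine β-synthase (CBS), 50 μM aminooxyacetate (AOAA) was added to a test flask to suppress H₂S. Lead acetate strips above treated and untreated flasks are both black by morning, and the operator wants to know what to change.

Most people would first add more AOAA. However, the drug may already be raising H₂S, and two saturated strips cannot show that.

The CBS matches in E. coli are CysK and CysM, whose usual reaction consumes sulfide to form cysteine. AOAA attacks their pyridoxal phosphate, so it can close a drain while other enzymes keep releasing sulfide. Take this seriously even at 50 μM in rich medium. A higher dose may also inhibit producers and confuse the picture.

Repeat the comparison with 2% lead acetate strips, cutting the usual 20-hour exposure until the untreated strip is only light brown. Confirm by methylene blue, normalized to cell density. If AOAA increases release, stop using it for odor control. Look for the source with 7.5 mM propargylglycine for γ-lyases and, separately, 3 mM aspartate for the sulfurtransferase route.

This diagnosis is borrowed from Shewanella oneidensis, and CysK inhibition remains an inference. To verify it here, check that deleting cysK raises H₂S, that complementation reverses the rise, and that AOAA does little more in the mutant.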